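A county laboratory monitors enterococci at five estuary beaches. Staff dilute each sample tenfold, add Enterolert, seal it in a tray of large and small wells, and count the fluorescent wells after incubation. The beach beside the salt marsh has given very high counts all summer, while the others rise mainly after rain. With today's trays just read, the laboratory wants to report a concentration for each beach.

Start with what lights a well: an enzyme cleaves a substrate. Some bacteria besides enterococci can do this too. If cells are scattered randomly, a well holding sample volume v stays dark with probability exp(−Ev) × exp(−Bv), where E and B are the concentrations of enterococci and interfering bacteria. The most probable number table therefore returns E + B.

Dilution shrinks both terms, and repeat visits recapture any resident population, so neither identifies the growth. B might dominate beside the marsh and vanish at the next beach. These counts cannot say whether it does.

Separating the terms requires opening wells. Before disposal, choose positives of both sizes at random from every tray, subculture them under BSL-2 containment, and check for enterococci. If a fraction p are true, n wells all confirm with probability about p^n. Setting this to 0.05 gives a one-sided 95% lower bound of 0.05^(1/n), or 55% for five.

When all confirm, report the concentration with n. Otherwise, test every remaining positive and look up the confirmed counts, or declare the tray unquantifiable. The exponential relationship rules out multiplying the original result by p.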